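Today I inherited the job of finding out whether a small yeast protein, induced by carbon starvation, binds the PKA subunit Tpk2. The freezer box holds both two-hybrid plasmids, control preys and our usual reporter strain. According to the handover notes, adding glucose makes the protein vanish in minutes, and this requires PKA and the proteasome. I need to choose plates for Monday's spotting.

My plates contain glucose, so I could lose the prey before it reports anything. I could inhibit PKA, but that would hit both my bait and the growth I am measuring. I should stop the proteasome instead.

I'll pour agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, which helps the drug enter, alongside plates lacking just the inhibitor. Our strain should grow in three days at 30°C, when I'll compare the pair with the negative control. The dose isn't optimized, so I'll trust a blank only if a blot shows the prey rising.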